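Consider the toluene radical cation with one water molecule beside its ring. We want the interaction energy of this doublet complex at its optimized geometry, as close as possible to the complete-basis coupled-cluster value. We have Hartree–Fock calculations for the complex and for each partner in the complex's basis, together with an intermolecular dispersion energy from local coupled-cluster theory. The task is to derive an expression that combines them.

Hartree–Fock supplies electrostatics, exchange and polarization but omits dispersion, so HFLD writes ΔE_int = ΔE_ref + E_disp. Computing E_disp requires restricted orbitals, such as quasi-restricted ones (QROs), but its value barely depends on the reference. We may therefore choose ΔE_ref independently. Unrestricted Hartree–Fock (UHF) tends to be more accurate for such complexes, whatever its failings in MP2, giving

ΔE_int = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp(QRO).

This preference is empirical and narrowly tested, so verify it against CCSD(T). Consider restricted reference energies only if ⟨S²⟩ for the complex or cation substantially exceeds 0.75, by roughly 0.2 or more.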